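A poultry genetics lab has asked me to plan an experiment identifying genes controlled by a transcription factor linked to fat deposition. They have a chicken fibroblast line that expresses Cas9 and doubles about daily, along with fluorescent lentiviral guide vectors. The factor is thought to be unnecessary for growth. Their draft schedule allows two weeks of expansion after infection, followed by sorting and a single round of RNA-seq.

The harvest date is what I most need to change. Two weeks sounds like insurance for a complete knockout, but a response can be large at days 3–5 and undetectable by day 7. Fluorescent cells still include many with working protein, which may overtake the rest, and true knockouts may compensate. Being dispensable for growth guarantees nothing here.

I will propose a pilot on days 2, 3, 4, 5 and 7, using three guides, with non-targeting and safe-locus controls on each day. We will take the earliest day on which the guides give a reproducible signature. If they can afford only one collection, it should be day 4, or day 2 should the factor prove essential.

Support for these timings is narrow and other labs' results vary, so we must check them in chicken cells. I will measure frameshifts and protein at every harvest. A signal that fades as frameshifts decline suggests selection, while fading with continued protein loss suggests compensation. A blank result at two weeks alone would settle nothing.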